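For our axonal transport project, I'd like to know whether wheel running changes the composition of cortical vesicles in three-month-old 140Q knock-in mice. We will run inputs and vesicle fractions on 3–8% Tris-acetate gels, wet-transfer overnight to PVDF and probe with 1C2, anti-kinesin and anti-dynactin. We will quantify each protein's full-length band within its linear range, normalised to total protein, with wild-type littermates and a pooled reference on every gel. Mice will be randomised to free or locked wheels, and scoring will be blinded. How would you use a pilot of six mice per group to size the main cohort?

The pilot is best used to estimate variation between mice. With six per group, the observed running effect will be uncertain by more than a standard deviation in either direction, so powering on it risks a cohort that is far too small.

That variation is only useful if the bands mean what you intend. 1C2 can recognise other polyglutamine proteins, but the full-length position and its absence in wild-type littermates should identify mutant huntingtin convincingly. Normal mouse huntingtin has too short a repeat to be detected, so those lanes must stay out of its variance estimate. Running could raise a vesicle signal simply by raising expression, but your inputs would distinguish that from recruitment. Locked wheels account for the novelty of a wheel, while the pooled reference and linear-range quantification make gel differences and saturation unlikely explanations. Loss of soluble huntingtin into aggregates should be modest in cortex at three months, and would also appear in the inputs.

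For each protein, take the log of the normalised vesicle signal, average technical replicates to one value per mouse, and pool the within-group variances of the running and locked knock-ins. With ten degrees of freedom, multiplying the standard deviation by 1.27 gives an 80% upper confidence limit. For 80% power at a two-sided 0.05 shared across three proteins, you need roughly 21 times the squared ratio of that value to your target log difference, plus two, per group. A pilot standard deviation of 0.15 and a 25% increase would call for about 18 mice per group. This assumes one mouse per wheel cage, since otherwise the cage is the unit.

Run the pilot as designed, choose the smallest change worth detecting before unblinding, and size the main cohort on whichever protein needs the most animals.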